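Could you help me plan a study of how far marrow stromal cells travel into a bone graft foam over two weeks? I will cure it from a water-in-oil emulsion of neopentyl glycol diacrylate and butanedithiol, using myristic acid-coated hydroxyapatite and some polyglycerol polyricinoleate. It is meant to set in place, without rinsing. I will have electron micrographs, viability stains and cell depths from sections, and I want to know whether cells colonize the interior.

Cell depth tells you little unless the pores connect, and that depends on when the surfactant goes in. Add it just before the last water portion. Preliminary observations indicate that premixing it prevents a stable emulsion, while adding it after all the water leaves closed pores.

1. Blend 90 mol% diacrylate with 10 mol% 1,4-butanedithiol. Use sieved, coated particles averaging 53 nm, with coverage of 17–38 µmol/m².
2. Disperse 8.5 wt% particles in each of two monomer lots, one with 1 wt% benzoyl peroxide and one with 1 wt% trimethylaniline.
3. For each lot, measure 1% w/v aqueous calcium chloride to make 68.5% of the volume, and split it into three portions.
4. Shake in the first two separately, in 25-second bursts. A reciprocating saw adapted as a shaker works on its lowest speed.
5. Add 2.5 wt% surfactant diluted with an equal mass of thiol, and shake in the third portion.
6. Join the emulsions through a static mixer and cure overnight at 37 °C.

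Results differ between labs, so first make small batches with surfactant added early, at step 5 and last, keeping dose, dilution and mixing equal. Watch for separation and image fractured samples for windows, since a stable emulsion can still cure closed. Test attachment and viability on unwashed foam.

If nothing is stable, revisit the coating and mixer. If every stable batch is closed, try fewer particles or more surfactant, then retest the cells. Dropping to 5% particles opens the foam further but worsens attachment and viability, while 12% closes it. Raising surfactant from zero to 2.5% opens pores but shrinks them and costs a little viability.

Expect modest interconnection from this recipe. Whether cells can migrate through it is unknown, so your sections will have to answer that. Start the two-week study with the simplest order that yields stable, open foam your cells tolerate.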